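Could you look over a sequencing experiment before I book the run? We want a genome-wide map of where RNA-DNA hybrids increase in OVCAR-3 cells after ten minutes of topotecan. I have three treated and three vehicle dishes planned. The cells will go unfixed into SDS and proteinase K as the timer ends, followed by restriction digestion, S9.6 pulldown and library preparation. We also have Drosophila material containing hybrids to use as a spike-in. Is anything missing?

Change the harvest so that the cells get about 15 drug-free minutes before they meet SDS. Topotecan, like camptothecin, reversibly holds topoisomerase I on cut DNA. Detergent denatures the enzyme there and makes the nick permanent. Neighboring hybrids probably unwind during extraction, so real peaks can shrink or disappear however deeply you sequence.

At ten minutes, aspirate all six dishes, rinse with warm PBS, and return them to 37°C in fresh medium for 15 minutes while the enzyme reseals the DNA. Then aspirate, add your lysis buffer at room temperature, and scrape. Add equal spike-in before the pulldown and scale the libraries to it. That scaling cannot restore hybrids lost earlier, and the vehicle dishes have too few nicks to cancel the loss.

The timing comes from camptothecin work at selected loci, so run a qPCR pilot first. Compare both harvests at a few highly transcribed genes, expecting stronger induction after washout. Label the final map with both the exposure and the recovery time, because hybrids can shift during the wait.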